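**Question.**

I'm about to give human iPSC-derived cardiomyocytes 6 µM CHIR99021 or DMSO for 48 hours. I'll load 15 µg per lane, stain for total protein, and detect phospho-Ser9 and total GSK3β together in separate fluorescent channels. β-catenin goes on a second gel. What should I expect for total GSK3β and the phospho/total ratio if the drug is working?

**Best answer.** People often fret about leftover signal after stripping, but with simultaneous detection you won't be stripping.

I'd look instead at your internal reference, which is exposed to the treatment too. When a supposed constant declines, whatever is compared with it gets flattered. Shine ultraviolet light repeatedly on one face of a mouse ear and, for unknown reasons, the shaded face loses deep pigment, so comparing faces overstates the tanning. Total GSK3β could be your shaded face, pushing the ratio up and making treated lanes seem underloaded.

Although CHIR99021 is ATP-competitive, it can also reduce GSK3β protein, and does so in SH-SY5Y cells at 10 µM for 24 hours. I'd suspect a fall in your cells, but can't promise one or give its size. To find out, normalise each band to its lane's protein stain and compare with DMSO across several independent batches. Look for increased β-catenin as evidence that the drug worked, accept a weaker total GSK3β band, and claim more phosphoprotein only if phospho-Ser9 rises against the stain.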